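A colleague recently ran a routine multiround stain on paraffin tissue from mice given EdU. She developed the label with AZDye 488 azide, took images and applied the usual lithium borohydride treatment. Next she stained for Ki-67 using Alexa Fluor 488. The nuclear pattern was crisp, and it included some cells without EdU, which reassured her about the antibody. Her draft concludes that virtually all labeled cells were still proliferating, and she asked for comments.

The conclusion does not follow from these images. She expected the clicked dye to disappear as green antibody conjugates do, but it remains strong even when the bleach is repeated. Her second image is thus the sum of Ki-67 and EdU, and near-complete overlap would arise whether or not the cells had stopped dividing. The stained EdU-negative nuclei confirm a working antibody while leaving the double positives unverified.

She should restain Ki-67 in a distant channel, ideally on an adjacent section, and put no further markers in green once EdU is there. To keep her present antibody, she could take a fresh section and reverse the order: image Ki-67, treat with 1 mg/mL lithium borohydride for 15 minutes, confirm a blank channel, and finish with the click. EdU detection holds up after that treatment.

The exact amount of carryover is not established, so two checks belong in the repeat. An image taken between bleaching and restaining will reveal residual signal. A section processed without the Ki-67 antibody will show how often labeled nuclei pass her threshold anyway.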